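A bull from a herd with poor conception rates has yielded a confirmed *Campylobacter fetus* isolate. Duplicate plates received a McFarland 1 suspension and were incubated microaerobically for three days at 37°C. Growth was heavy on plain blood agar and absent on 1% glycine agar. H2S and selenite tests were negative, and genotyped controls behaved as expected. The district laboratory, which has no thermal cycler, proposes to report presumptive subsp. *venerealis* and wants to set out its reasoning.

Let T be the highest glycine concentration that a strain tolerates. A viable inoculum grows on a plate of concentration c when c ≤ T, so each plate places one bound on T.

For subsp. *venerealis*, including biovar intermedius, T can reach 1.1%. For subsp. *fetus*, T is expected to exceed 1.1%, although that dividing line is provisional and needs checking with typed strains.

Growth at 1% establishes only that T ≥ 1%, which fits either subspecies. That outcome calls for several concentrations bracketing 1.1%, with growth above it required before naming *fetus*.

This isolate, however, did not grow at 1%. Its heavy growth on plain agar shows that the inoculum was viable, and the controls show that the medium worked. It follows that T < 1%, already below the dividing line, and stronger plates would add nothing. The two negative reactions then indicate the classical form, since intermedius would be positive in both.

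The conventional reading therefore holds. The laboratory should report presumptive classical subsp. *venerealis*, refer the culture for genetic confirmation and follow local notification rules.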